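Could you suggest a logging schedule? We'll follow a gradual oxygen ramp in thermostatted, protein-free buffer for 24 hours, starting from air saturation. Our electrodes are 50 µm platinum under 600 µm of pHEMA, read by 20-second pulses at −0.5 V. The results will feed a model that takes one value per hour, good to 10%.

The thick gel's sluggishness might seem troubling, but a response time of about 37 minutes is adequate for a day-long ramp.

With any sensor read repeatedly, I also ask whether the readings themselves could add up to a lasting change. These electrodes can gain roughly 65% in current over a day of 2-minute pulsing, which resembles extra oxygen. That involves 720 pulses, however, and your model calls for just 24. Hourly operation of this design in clean buffer drifts only about 3% a day, comfortably within your tolerance.

So simply match the schedule to the data you need. Calibrate as usual, pulse once every 60 minutes, average the last 5 seconds of each pulse, and pass the converted values to the model.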